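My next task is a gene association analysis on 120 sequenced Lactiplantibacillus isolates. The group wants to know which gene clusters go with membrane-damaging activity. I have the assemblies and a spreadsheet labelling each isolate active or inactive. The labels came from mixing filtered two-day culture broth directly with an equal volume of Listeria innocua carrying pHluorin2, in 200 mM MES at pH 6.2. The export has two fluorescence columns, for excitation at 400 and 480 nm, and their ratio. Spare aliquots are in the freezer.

Any association depends on those labels, and I cannot trust them yet. These organisms leave their broth acidic and rich in lactate. Such broth can suppress the reporter's fluorescence and remove its two excitation peaks, even against 200 mM MES. Either label could then be wrong, so retesting only the actives would not be enough. I might end up mapping acid production while missing real bacteriocin clusters.

Two wavelengths cannot show whether a trough lay between them, so I need new measurements.

First, I will thaw the aliquots, record their pH and raise it to 6.2 with NaOH, accepting 5.5 to 6.5 initially. I will keep some control supernatant unadjusted for side-by-side spectra, because little is known about how widely this collapse occurs.

Next, I will incubate samples 1:1 with buffered sensor for 30 minutes, beside sterile medium, 10 µg/mL nisin, and neutralized broth from a known producer and a non-producer. I will collect 520 nm emission with excitation at 400, 440 and 480 nm.

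Every well must satisfy F440 < (F400 + F480)/2 before it earns a label. Those that fail stay as missing data until I have checked their pH and repeated them. Faint or marginal wells get a full excitation scan against the controls, where even permeabilized cells should show two peaks.

For the wells that pass, R is F400/F480, and percent intact is 100×(R − Rnisin)/(Rmedium − Rnisin). Values of 50% or less are provisionally active.

I will then double the well volume with rich broth and compare four-hour gains in A600 with untreated and antibiotic controls, so that inhibitors which leave membranes alone get their own category.

Finally, I will confirm the actives using fresh supernatant at exactly pH 6.2 and run the association on the revised labels. Inactive will mean inactive against this sensor at this dose under these growth conditions, so such isolates may still carry a relevant cluster.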